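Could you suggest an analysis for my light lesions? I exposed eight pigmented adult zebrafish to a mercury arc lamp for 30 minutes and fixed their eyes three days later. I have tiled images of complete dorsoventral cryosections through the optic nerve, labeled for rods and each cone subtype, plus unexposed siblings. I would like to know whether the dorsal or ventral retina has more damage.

Diffuse bright light kills rods in a narrow horizontal band, which can lie dorsal to the nerve yet mostly in the ventral half, because the nerve itself sits ventrally. Dividing at the nerve can therefore reverse your rod result, even after normalizing lengths.

Trace each retina from margin to margin and divide it halfway along that curve. For each subtype separately, mark the lesion borders against your unexposed siblings. Measure the lesion length on either side of the midpoint, express it as a percentage of half the arc, and compare within each fish.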